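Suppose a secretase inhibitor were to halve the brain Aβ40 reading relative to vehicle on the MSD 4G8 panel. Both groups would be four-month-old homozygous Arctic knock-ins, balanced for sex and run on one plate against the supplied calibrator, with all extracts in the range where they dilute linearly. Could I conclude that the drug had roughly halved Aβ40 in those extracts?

**Best answer:** Plate-to-plate drift is the customary objection, and your single plate disposes of it. The more interesting point is that the samples differ from the calibrator within the detector's binding site. Whenever that is so, weaker binding can pass for a smaller amount. The Arctic substitution sits in the 4G8 epitope, so a low value in a knock-in beside a wild-type mouse would be ambiguous. That remains true even though, on limited evidence, 4G8 is more sensitive than 6E10 in young Arctic brain.

To distort a fold change, however, the under-reading has to differ between groups. Your animals are all homozygotes, so treated and control mice make the same mutant Aβ40. Whatever fraction the kit registers should appear in both numerator and denominator, and cancel.

So yes, you could draw that conclusion. Keep the 4G8 panel and its supplied calibrator, and report the treated-to-vehicle ratio with its confidence interval as usual.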